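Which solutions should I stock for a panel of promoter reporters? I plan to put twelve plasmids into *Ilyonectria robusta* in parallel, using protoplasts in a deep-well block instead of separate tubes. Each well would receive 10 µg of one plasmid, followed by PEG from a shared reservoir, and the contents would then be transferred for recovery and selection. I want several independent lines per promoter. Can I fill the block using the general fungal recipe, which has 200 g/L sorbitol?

Replace the sorbitol with mannitol. Your wells hold the same reaction as a tube would, and in *I. robusta* a buffer with 200 g/L sorbitol or sucrose produces next to no transformants. Sharing those solutions would spread the failure across all twelve constructs.

For one litre of STC buffer, combine 200 g mannitol, 7.352 g CaCl₂·2H₂O and 50 mL of 1 M Tris-Cl at pH 8.0, and make up to volume with water. Suspend the protoplasts in it, and use it to prepare 40% PEG4000 as well. Do not thin the PEG to help the multichannel pipette, because the yield all but vanishes at 20%, as it does at 60%. The usual return is about 10–40 transformants per 10 µg of plasmid.

Warm the buffer to dissolve the mannitol, and watch for crystals. If partial crystallization in cold PEG contributes to the benefit, changes in chilling could matter, so keep the whole block evenly on ice. Stock mannitol STC, 40% PEG4000 made in it, and a mannitol recovery medium.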